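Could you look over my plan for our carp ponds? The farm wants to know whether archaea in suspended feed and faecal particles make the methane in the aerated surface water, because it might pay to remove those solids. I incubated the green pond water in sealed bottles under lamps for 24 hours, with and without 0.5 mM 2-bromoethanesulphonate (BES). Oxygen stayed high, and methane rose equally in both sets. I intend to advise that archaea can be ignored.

Hold that advice until you have measured the methanogens themselves. In lit, oxygenated water, BES can stimulate methane production, sometimes many-fold, even without detectable methanogen activity. Your comparison measures:

control rate − BES rate = eM − S

M is methanogenic production, e is the fraction blocked, and S is the extra net production BES provokes elsewhere. If S offsets eM, the bottles match however important the archaea are. That cancellation is inferred, and the stimulation is known from lakes, so test your ponds as follows.

1. Give priority to mcrA and methanogen 16S rRNA genes and transcripts. Collect water, particles included, at the start and end, especially from untreated bottles. Absence at adequate detection limits supports a minor role. Expression plus a fall under BES supports a contribution of unknown size.

2. Incubate with and without BES in light and darkness. Add bottles at about 500 µmol photons per square metre per second. Similar rises under BES and bright light hint at phototrophs, although light also suppresses methane oxidation. Sterile-filtered water with and without BES checks for abiotic production.

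3. Sacrifice triplicates several times during the first day, recording oxygen. Compare slopes with two-sided tests, and fit longer runs piecewise.

4. Normalize transcripts to recA for phnJ (methylphosphonate cleavage), pmoA (oxidation) and the pigment synthesis reductases DPOR and COR. A rise in the last two warns that BES affects other organisms, though their link to methane is only correlational.

5. If oxidation is negligible, calculate each treatment's carbon isotope signature from concentrations C and isotope values δ: δsource = (Cfinal × δfinal − Cinitial × δinitial)/(Cfinal − Cinitial). Stimulated methane can be as light as archaeal methane.

Repeat through the season, because stimulation varies too much for a fixed correction. For now, tell the farm only that BES had no detectable net effect.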